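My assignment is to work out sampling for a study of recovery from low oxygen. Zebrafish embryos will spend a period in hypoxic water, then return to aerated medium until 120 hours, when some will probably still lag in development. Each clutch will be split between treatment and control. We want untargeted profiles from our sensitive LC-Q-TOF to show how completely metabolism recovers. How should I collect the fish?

Differences between parents would be most people's first concern, but splitting each clutch takes care of them. I'm more struck that one group will contain members in different states. Measure such a mixture as a whole, and a pronounced change in one portion can shrink or vanish. Plant imaging offers a reminder: a protein can build up on unfinished ribosomes while its combined free and bound signal declines, a decline that remains unexplained.

Here, larvae that have caught up could mask a lasting disturbance in the stragglers. From mixed tubes I might announce nearly complete recovery when some fish had hardly recovered at all.

I'll therefore plan on one larva per replicate, staged and scored before freezing. A lone larva in 500 µL of 80% isopropanol can give as many features passing quality filters as ten do. The record across labs is inconsistent, so a pilot with one, two and ten comes first. If singles suffice, I'll analyze 8–12 per condition, both lagging and caught up, and pool only surplus controls as the technical reference.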